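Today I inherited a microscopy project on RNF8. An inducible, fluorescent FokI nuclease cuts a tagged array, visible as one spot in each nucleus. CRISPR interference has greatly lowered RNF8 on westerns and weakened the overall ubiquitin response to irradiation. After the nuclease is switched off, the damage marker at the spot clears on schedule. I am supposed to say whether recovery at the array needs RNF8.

Images like these can arise when a remnant of RNF8, too scarce for damage across the nucleus, concentrates at one spot. I will therefore stain for RNF8 and conjugated ubiquitin at the array before cutting and throughout recovery, including late times. After confirming comparable cutting, I will subtract nearby nuclear background and divide knockdown intensity by non-targeting intensity wherever controls show clear signal. If both merely appear weaker or later, the requirement is unresolved, and I will repeat with a knockout. Calling RNF8 dispensable requires normal recovery with both signals suppressed throughout.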